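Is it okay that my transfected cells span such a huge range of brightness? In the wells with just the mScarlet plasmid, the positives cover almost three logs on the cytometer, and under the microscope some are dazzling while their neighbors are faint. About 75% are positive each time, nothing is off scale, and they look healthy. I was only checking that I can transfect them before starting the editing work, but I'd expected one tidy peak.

Yes, that's completely normal for a transient transfection. Each cell takes up a different amount of plasmid, only some of it reaches the nucleus, and cells divide and start expressing at different times. Together, those easily produce a three-log spread. A tidy peak is more typical of a clonal line with an integrated reporter.

With 75% positive each time and healthy cells, you're ready to start editing. Keep the same cell density, total DNA and reagent ratio. Editor plasmids are much larger, so expect somewhat lower delivery with them.

It's worth including mScarlet at about 10% of the DNA in those transfections. It will flag a bad day, and if editing is low, you can sort the brightest 20 to 30% at around 48 hours, since those cells tend to have received more editor too.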